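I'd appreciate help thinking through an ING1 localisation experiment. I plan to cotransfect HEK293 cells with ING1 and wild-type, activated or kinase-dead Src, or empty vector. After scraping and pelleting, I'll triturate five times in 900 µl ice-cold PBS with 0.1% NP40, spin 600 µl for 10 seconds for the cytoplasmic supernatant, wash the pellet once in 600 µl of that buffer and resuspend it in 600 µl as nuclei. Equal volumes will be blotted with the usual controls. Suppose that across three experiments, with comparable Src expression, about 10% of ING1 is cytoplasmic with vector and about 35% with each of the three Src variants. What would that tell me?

I first check the bookkeeping. Both fractions come from the same 600 µl and end up in that volume, so equal loading compares equal cell equivalents.

Could cytoplasm contaminate the nuclei? If roughly 20 µl remains after each spin, carryover falls from about 3% to 0.1% with the wash, far below a 25-point shift. The buffer supplies about 0.9 mg of detergent against roughly 0.1 to 0.2 mg of lipid from a few million cells, so it shouldn't run out. To make a true 35% look like 10%, about 70% of cells would have to stay unbroken in the vector samples alone. That is implausible and would be obvious from tubulin in the pellet.

ING1 might leak from nuclei, but extraction is cold and takes only a minute or two. The vector result limits baseline leakage into that supernatant to about 10%, and nuclear markers would reveal Src-induced breakage.

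I would conclude that Src raises the cytoplasmic share of ING1 about 3.5-fold and that this does not require the transfected Src's kinase activity, since kinase-dead works equally well. A binding or scaffolding role is plausible, though these data don't distinguish increased export, cytoplasmic retention or preferential loss of nuclear ING1.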